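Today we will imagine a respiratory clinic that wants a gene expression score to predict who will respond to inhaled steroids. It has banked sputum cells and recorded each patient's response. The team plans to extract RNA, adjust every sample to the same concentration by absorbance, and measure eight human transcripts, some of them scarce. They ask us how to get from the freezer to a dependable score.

First, break open the bacteria. Give the cells 5 minutes of vortexing in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, spin them down, and only then pass the supernatant through the gDNA eliminator column.

Why? Bacteria probably withstand the buffer alone, and the column removes only liberated DNA. What slips through inflates absorbance, so you underload RNA and scarce transcripts may drop out of your score. Rounds of DNase would degrade those same transcripts. Because support is limited, test your extracts by universal bacterial PCR without reverse transcription before fitting anything.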